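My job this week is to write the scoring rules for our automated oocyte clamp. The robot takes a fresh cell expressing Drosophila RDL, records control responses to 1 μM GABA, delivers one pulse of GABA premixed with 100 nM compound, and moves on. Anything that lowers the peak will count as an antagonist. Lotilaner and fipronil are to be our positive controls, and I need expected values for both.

Each score comes from receptors meeting a compound for the first time, when an allosteric antagonist may potentiate. Slow binding alone would suggest an unchanged lotilaner peak, but I should expect about 130% of control, with about 70% appearing only on later pulses. Fipronil inhibits straight away, so our rule would recognize it and reject lotilaner.

I will program at least three drug pulses and score each separately as 100 × peak / last control peak. Evidence beyond lotilaner is lacking, so I must measure each new compound's initial direction.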